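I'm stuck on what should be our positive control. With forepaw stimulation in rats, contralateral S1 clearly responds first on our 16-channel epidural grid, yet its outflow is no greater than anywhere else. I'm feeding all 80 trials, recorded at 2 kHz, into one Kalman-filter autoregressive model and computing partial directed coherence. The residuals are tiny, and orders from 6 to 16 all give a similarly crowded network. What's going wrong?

I'd first suspect fitting all 80 trials jointly at 2 kHz. With customary update constants of about 0.02, a joint Kalman fit can chase noise and bury the driver among spurious connections. Tiny residuals won't reveal this, and changing order alone is unlikely to help.

To check, fit each trial separately and average the partial directed coherence (PDC), which suppresses that noise but delays peaks somewhat. Start with both constants at 0.02 to 0.05 and an order covering your longest expected delay (8 for 4 ms). If timing is crucial and you know the delays, keep the joint fit but downsample to about 500 Hz with anti-aliasing, reducing the order proportionally. Going much lower risks losing S1's lead.

If the network stays crowded, I'd check these in order:

- Standard PDC scales each connection by the sender's total outflow, so a strong driver of many channels can look unremarkable. Try squared, row-normalised PDC from your existing coefficients, weighted by the sender's time-varying power. Inspect the unweighted version too, since weighting favours the largest response by construction.
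- A shared reference or volume conduction may link everything. Strong zero-lag correlations between residuals are the giveaway. Try non-overlapping bipolar pairs, and avoid an average reference with all 16 channels retained, which makes the data rank deficient.
- The filter may adapt at the wrong speed. Sweep the constants from about 0.001 to 0.05. The low end may rescue joint fitting at 2 kHz, at the cost of its faster tracking. Coefficients that jitter during baseline suggest it is too fast, while a late, smeared change suggests it is too slow. Allow a few hundred milliseconds of baseline for settling.
- The model's history may be too short, since your orders span only 3 to 8 ms. Lengthen it in single-trial fits if residuals remain autocorrelated.
- The stimulus artefact may be disturbing the fit. If you see one, interpolate across it before any filtering.

Evaluate outflow relative to baseline at roughly 5 to 25 ms, because later activity spreads widely. Check also whether your code subtracts the evoked average or scales channels separately, as either can weaken the dominance you expect.

If S1 still doesn't stand out, fit just four or five channels and run the same pipeline on simulated data with a known driver. Stimulating the other paw makes a good final check, since the driver should switch hemispheres.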